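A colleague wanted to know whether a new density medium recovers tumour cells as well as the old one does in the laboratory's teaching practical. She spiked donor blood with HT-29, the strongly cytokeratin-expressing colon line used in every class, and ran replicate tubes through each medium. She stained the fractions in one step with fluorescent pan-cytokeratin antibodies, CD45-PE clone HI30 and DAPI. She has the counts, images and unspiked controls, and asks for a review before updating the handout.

The staining is appropriate, and she can analyse the counts she has. A one-step cocktail becomes unreliable when the targets have little cytokeratin, as some lung cancers do. Most cells can then fall below the threshold, however many isoforms the antibodies recognise. Such samples need unlabelled primaries followed by a bright, subclass-specific secondary.

Here the only target is a strongly expressing line, and it is not standing in for patient cells of unknown brightness. Direct conjugates give ample signal, so a second incubation would lengthen the practical with little prospect of changing the counts. HI30 can stay too. Its IgG1 subclass would matter if she added an anti-mouse IgG1 secondary, but her panel contains no secondary.

She should check the threshold against the unspiked controls and apply it equally to both media, scoring cells that have a nucleus and cytokeratin but no CD45. Percentage recovery for each tube is 100 × detected / spiked. She can then judge the difference between media against the replicate spread and leave the staining instructions unchanged.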